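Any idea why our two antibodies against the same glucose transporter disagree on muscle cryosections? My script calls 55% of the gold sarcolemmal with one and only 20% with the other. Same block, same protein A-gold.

Most likely the antibodies see different pools, because one epitope is masked by fixation or binding partners in one compartment. Alternatively, the 20% antibody adds intracellular background that dilutes its sarcolemmal share.

Compare gold per micrometer of sarcolemma first. Similar densities, with extra gold over myofibrils or mitochondria, indicate background, so titrate that antibody down. Different densities with clean backgrounds favor masking, so try lighter, formaldehyde-only fixation.

Also hand-score a few images and widen the script's cutoff from, say, 20 to 40 nm. Epitopes on opposite membrane faces, or a bridging antibody, can push gold outside a narrow window.

If they still disagree, use knockout muscle or a third antibody to decide.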